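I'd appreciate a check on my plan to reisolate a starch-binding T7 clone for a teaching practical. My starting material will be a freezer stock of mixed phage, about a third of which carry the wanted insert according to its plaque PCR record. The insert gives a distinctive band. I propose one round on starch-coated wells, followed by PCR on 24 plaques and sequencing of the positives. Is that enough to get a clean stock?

That is enough. Long selections are needed when the wanted phage begins far below what plaque picking can detect. A fucose-binding T7 clone at one in 10⁸, for instance, takes six or more rounds on mucin to reach about 10%, and stopping at three or four is likely to miss it.

Your clone already makes up about a third of the stock. Even with no enrichment at all, you would expect about eight positives among 24 plaques, and the chance of getting none is less than one in 10,000. How quickly this clone enriches on starch therefore has no bearing on your schedule, and you have no need for a dilution series to measure it. You could even plate the stock directly.

Do your single round of binding, washing and elution, and plate the eluate thinly enough to give well-separated plaques. Screen 24 for the distinctive band and confirm the positives by sequencing. Replate a confirmed one, pick an isolated plaque and amplify it for the class. Go ahead with the short run.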